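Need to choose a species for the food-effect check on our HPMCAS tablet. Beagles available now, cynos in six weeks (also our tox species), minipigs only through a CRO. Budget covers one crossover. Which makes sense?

Use the beagles. They're the best-established food-effect model, swallow tablets whole and eat on cue. I'd run six in a randomized fed/fasted crossover with a week's washout (at least five half-lives).

Fasted dog gastric pH varies enough to dissolve HPMCAS early, so give pentagastrin, 6 µg/kg intramuscularly, about 30 minutes before dosing in both periods. Fast them overnight, feed the fed arm 50–100 g of homogenized high-fat breakfast 30 minutes before dosing, and follow tablets with 50 mL of water. Sample to 48 hours, since food can delay absorption. Trust the direction more than the size, which dogs often exaggerate.

Wait for cynos only if you mainly need to explain tox exposure or your compound makes dogs vomit. With HF grade and a fast-crystallizing drug, dogs may miss an exposure drop in fed cynos, whose intestinal pH can be too low for release, so check dissolution at pH 5.0–6.0 before tox. Minipigs' slow, erratic gastric emptying makes them a poor bet.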